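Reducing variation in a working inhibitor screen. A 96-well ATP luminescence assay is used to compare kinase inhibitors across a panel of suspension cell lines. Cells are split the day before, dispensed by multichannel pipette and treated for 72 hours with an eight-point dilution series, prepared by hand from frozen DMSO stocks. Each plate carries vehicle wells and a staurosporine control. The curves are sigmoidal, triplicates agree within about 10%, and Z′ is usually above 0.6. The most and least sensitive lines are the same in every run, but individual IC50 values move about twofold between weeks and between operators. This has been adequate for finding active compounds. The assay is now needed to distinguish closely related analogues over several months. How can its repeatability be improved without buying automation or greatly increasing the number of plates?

My best bet is that the drift comes from the hand dilutions and the state of the cells, since your triplicates and Z′ show that each plate works well.

Fix the compounds first. Make each series once in DMSO, changing tips at every step, and freeze it as sealed, single-use sets. Use threefold steps centred on the expected IC50, with the same final DMSO throughout, ideally 0.1%.

Next, bank each line and thaw afresh every six to eight weeks. Split to a fixed density, count again at seeding and remix the reservoir often. Reserve one serum lot, and check that vehicle wells are still growing exponentially at 72 hours. Keep treatment and reading times fixed, allowing 30 minutes for plates to reach room temperature.

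Run one reference analogue on every plate and report potency relative to it, which cancels much of the shared drift. Dropping to duplicates makes room. Compare close analogues side by side, fit them consistently and take geometric means from three independent runs.

To find the main source quickly, have two operators each test both people's dilutions on one cell suspension. Differences that follow the series implicate dilution, while those that follow the person implicate dispensing. If everything agrees, suspect the cultures, and add a day-zero ATP reading so you can calculate GR50 values, which correct for growth rate.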